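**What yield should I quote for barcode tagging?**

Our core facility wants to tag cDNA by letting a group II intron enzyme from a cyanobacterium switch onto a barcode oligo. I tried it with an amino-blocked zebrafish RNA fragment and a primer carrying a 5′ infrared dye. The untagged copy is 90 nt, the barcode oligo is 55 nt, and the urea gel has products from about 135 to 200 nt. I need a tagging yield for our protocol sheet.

Sequence the upper bands and count only their barcode-containing share as tagged. A product near 145 nt could be your intended one, but it could also be a fragment copy followed by part of another fragment. Enzymes of this kind can jump to internal sites or to an amino-blocked end. Unannealed primer may also make long products by starting directly at a template's end.

Split the whole upper lane into slices and record each intensity, I. Prepare them for sequencing without a barcode-specific primer, which would hide the untagged molecules. Aim for about 100 independent reads per slice, giving fractions good to roughly ten percentage points.

For each slice, let c be the fraction beginning with a correctly primed, complete fragment copy. Let a be the fraction of all reads in which that copy leads into barcode, allowing a few added junction bases. With U as the 90-nt signal plus its non-templated shoulder, quote 100 × Σ(I × a) / [U + Σ(I × c)].

This weighting hasn't been validated, and your enzyme may behave differently. A reaction without barcode should roughly match the side-product signal you infer.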